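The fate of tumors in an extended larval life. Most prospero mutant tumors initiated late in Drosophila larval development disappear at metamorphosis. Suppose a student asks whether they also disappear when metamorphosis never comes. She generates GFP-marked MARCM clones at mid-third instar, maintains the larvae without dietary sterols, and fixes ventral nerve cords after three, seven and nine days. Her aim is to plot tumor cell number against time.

Most people would begin by counting green cells, and would read a downward curve as regression. However, within roughly a week these neuroblasts seldom divide, extend processes typical of quiescence and often lose GFP. They remain detectable with Miranda antibody.

The student should therefore let Miranda define the tumor. In sparsely induced, fully imaged cords, she counts every cell in each cluster of touching, supernumerary Miranda-positive cells, even where the protein is nuclear. She excludes resident neuroblasts by their isolated, characteristic positions in controls of equal age and diet.

She then plots three quantities: clusters per cord, cells per cluster and the fraction of those cells expressing GFP. If only the last declines, the tumors have persisted and their label has faded. If the counts decline as well, assays for death and differentiation are needed.

Reduced transcription is only the suspected reason for the fading, and the clonal origin of clusters has not been independently traced. She should establish that day-three clusters are fully labelled and that larvae given no heat shock have none.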